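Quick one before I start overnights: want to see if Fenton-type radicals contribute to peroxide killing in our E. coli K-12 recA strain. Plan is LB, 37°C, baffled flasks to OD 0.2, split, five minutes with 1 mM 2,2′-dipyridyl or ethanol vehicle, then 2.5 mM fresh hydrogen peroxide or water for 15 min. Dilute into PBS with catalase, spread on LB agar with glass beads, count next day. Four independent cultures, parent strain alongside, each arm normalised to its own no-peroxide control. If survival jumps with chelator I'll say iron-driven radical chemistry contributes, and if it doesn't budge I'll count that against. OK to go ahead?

Dipyridyl enters cells and binds ferrous iron, so the main question is whether it or the handling could alter survival by another route. At 1 mM it should comfortably exceed the iron in LB, roughly 10 µM, even with three ligands needed per ion. It can bind other metals and eventually slow growth, but five minutes of pretreatment allows limited adaptation, and its own no-peroxide control accounts for direct loss of viability. Some chelators promote iron redox cycling, whereas dipyridyl in excess holds ferrous iron in a complex that reacts poorly with peroxide.

Ethanol deserves attention because it scavenges hydroxyl radicals and could shrink the apparent protection. However, it is present in both arms, and at ordinary vehicle levels it competes poorly for radicals formed by iron sitting on DNA. It is therefore unlikely to abolish the killing that the chelator is meant to prevent.

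The medium and cells will consume some peroxide, but a fresh 2.5 mM dose at OD 0.2 should provide a substantial challenge over 15 minutes, particularly for a recA strain. Dilution into catalase ends the exposure, and also reduces chelator carryover. LB agar can contain traces of peroxide that trouble injured cells, but these strains retain their own scavenging enzymes and all arms meet the same plates. Glass beads and brief handling in PBS have no evident reason to favour one arm. The lower baseline plating efficiency of recA cells is covered by the normalisation, while the parent shows whether the expected extra sensitivity is present.

The experiment can go ahead as planned, with fairly high confidence. A marked rescue would support a contribution from iron-driven radical chemistry. Unchanged survival, where the vehicle arm shows clear killing, would reasonably count against it under these conditions.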